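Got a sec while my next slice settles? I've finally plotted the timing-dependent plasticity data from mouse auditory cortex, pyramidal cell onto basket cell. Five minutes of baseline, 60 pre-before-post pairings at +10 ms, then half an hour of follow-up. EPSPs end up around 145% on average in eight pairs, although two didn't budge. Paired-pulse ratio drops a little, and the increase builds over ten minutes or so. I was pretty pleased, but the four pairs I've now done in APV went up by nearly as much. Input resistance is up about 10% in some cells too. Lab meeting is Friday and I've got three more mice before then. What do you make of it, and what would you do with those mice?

I wouldn't call it timing-dependent LTP yet. A slow rise with falling paired-pulse ratio that survives APV could well be run-up, which a five-minute baseline can miss. At rat layer 5A inputs to fast-spiking cells, simply dialysing the pyramidal cell can raise release over 20 to 30 minutes, though this depends on layer and needs checking at your connection. NMDA-independent LTP is also plausible in basket cells, so I'd spend the mice separating those two.

1. Today, replot amplitudes against time from presynaptic break-in, check baseline slopes and plot each pair's EPSP change against its input resistance change. Were the two flat pairs in another layer, or their pyramidal cells already held long enough to plateau? A 10% resistance rise is unlikely to explain 45%, but remeasure using initial EPSP slope, which is less sensitive to it.

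2. Across all three mice, interleave unpaired controls with pairing experiments, about two to one. Keep the internal, test pulses and time from each cell's break-in the same, and assign the condition beforehand. Keep the five-minute baseline for now so that the data are comparable.

3. If controls climb similarly, you have run-up, and I'd try presynaptic perforated patch next, since waiting for a plateau with both cells open risks washing out LTP. If they stay flat, pairing is doing something. After Friday, test other timings and presynaptic spikes alone, then block group I mGluRs or calcium-permeable AMPA receptors.

For lab meeting, show every pair's time course, including the two that didn't move. You can fairly say that the increase persists in APV, although four pairs can't exclude a partial block.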